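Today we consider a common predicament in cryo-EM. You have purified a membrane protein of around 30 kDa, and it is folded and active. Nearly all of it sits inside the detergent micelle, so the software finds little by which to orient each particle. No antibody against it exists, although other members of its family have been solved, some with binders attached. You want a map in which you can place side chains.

Added mass helps only if it moves with your protein. Even a carefully designed BRIL fusion can hinge and blur the target. So search those family structures for a nanobody that binds mainly one short loop. Transplant that loop and its supporting residues into the equivalent, functionally dispensable position, keeping helical register and omitting linkers. Then adapt the nanobody's framework to accept NabFab, a universal anti-nanobody Fab, and add the nanobody that stiffens the Fab's elbow. Experience is limited to one target, so verify activity and look for detail in your protein's own helices.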